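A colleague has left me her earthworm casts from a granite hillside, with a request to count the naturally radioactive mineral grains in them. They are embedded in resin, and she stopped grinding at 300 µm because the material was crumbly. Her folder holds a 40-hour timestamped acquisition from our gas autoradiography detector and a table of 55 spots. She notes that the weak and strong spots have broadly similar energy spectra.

Similar spectra do not make all 55 real. Crumbly material may leave surface cavities, and beyond roughly 100 µm thickness these can imitate weak grains in this detector. Moving the mount would not expose them, since they would move too.

What I need to know is whether each rate stayed constant. I will divide all 40 hours into 25 windows and graph each spot's share of counts per window. A level line supports a grain. Several hours of growth ending in a plateau points to trapped air, while a decline points to dust or electronics. Irregular bursts could be either artifact.

For noise, I will compare Σ(n − m)²/m with chi-square, taking n as each window's raw count, m as their average, and windows minus one as the degrees of freedom. I will widen windows until m exceeds five and withhold judgment on sparse, flat traces.

Electron imaging for pits and elemental mapping come next. She will get separate lists of steady sources, likely artifacts and unresolved spots, with the thickness stated.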